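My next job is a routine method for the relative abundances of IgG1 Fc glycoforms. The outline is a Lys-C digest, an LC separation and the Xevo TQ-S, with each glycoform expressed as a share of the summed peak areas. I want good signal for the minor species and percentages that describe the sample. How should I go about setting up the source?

I need a readout of damage as well as signal, because glycans that break in the source get counted as smaller glycoforms. Sialylated species suffer most.

My habit would be to step through cone voltages and relax if nothing moved. That tells me little here, since tuning cone and offset for sensitivity doesn't significantly alter this glycopeptide's fragmentation. Less desolvation heat and gas do reduce it, and lower capillary voltage helps more modestly.

So I'll take the area P of a sialylated peak and the area D directly beneath it in the channel with one fewer sialic acid, and track F = D/(D + P). That requires a pure standard or separation from the native smaller form. I'll watch for other coeluting losses too.

Then I'll adjust heat, gas and capillary jointly against F and P. For the 4+ ion at 0.15 mL/min in 0.02% TFA, 350–450 °C, 400 L/h and 3 kV give negligible fragmentation with undiminished m/z 138 response. I'll build the method on those conditions and choose cone and offset for signal.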